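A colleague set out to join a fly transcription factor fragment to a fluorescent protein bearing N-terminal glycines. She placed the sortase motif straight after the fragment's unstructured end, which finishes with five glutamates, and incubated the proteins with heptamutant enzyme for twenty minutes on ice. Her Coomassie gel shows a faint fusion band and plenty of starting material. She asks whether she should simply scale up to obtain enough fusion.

Scaling up would waste much of both proteins. The junction deserves attention first, because consecutive acidic residues just ahead of the motif can hold back sortase even when that end is unstructured. This applies whether the partner is a peptide or a whole protein.

She should add a single glycine between the last glutamate and the motif, retaining the usual glycine after it. She should also move the reaction to room temperature, since a minimal spacer is likely to need hours and a short spell on ice will probably remain inadequate. If the fragment degrades quickly, a ten-residue glycine-serine spacer is the better choice and can bring the time down to tens of minutes.

Before committing material, she should run a small reaction at the intended partner concentration, quench samples half-hourly for four hours, and see where the fusion band stops growing. Intact mass can distinguish unreacted from hydrolyzed fragment. The spacer guidance has a narrow basis and assumes abundant small partner, so her protein partner may give slower or less complete joining. Finally, she should compare the fusion's activity with that of the native fragment.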